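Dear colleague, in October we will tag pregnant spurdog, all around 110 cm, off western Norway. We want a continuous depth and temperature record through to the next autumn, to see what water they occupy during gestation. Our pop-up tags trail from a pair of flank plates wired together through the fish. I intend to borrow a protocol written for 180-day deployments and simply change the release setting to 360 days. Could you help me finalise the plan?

The usual approach puts both wires in muscle near the rear of the first dorsal fin, but that muscle is thin and wires can slowly travel out of it. Shedding tends to come at around six to seven months, so a sound half-year protocol may cost you the summer.

The essential change is to anchor the leading wire in the cartilage at the base of the first dorsal spine.

1. Open a carcass of about 110 cm to find this cartilage and check clearance, as no standard depth exists.
2. Position the silicone-padded plates below the fin with their leading holes over the spine's base.
3. Run a hollow needle between the flanks through the firm cartilage, avoiding the spine proper and the vertebral column.
4. Run the rear needle parallel through muscle, thread both wires and fasten the plates. Allow just enough harness for the tag to clear the fin.

This can hold for a full year, although field experience is still modest. Try to collect any tag that surfaces early, because attached plates and harness point to tissue giving way.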